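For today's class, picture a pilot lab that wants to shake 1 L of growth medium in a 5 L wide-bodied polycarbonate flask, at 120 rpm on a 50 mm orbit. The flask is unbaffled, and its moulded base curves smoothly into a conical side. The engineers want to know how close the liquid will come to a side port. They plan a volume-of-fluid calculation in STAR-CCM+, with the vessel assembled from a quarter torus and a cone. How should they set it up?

Look at where those two pieces meet. One is vertical and the other leans, so the model has a crease. In OpenFOAM, with 40 mL of water in a 250 mL flask at 250 rpm, that crease pulls the crest and tail down, by some 15 mm at worst, and invents a shoulder. If this vessel and solver behave likewise, the port will look safer than it is.

So draw a tangent wall. Call the maximum inner radius R, the corner radius r and the cone angle from vertical α. Run the arc through 90° + α, and start the cone at height r(1 + sin α) and radius R − r(1 − cos α).

A student asks, "How much can we trust that, and what if the real level still disagrees?"

In the small flask it removes the shoulder and most of the height error, although a few millimetres can remain at the crest. I can't promise those figures at five litres. For a larger mismatch, check how far from the wall you sampled, then the wall mesh and the real dimensions. Keep the tangent wall throughout, because that is the shape of the vessel.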